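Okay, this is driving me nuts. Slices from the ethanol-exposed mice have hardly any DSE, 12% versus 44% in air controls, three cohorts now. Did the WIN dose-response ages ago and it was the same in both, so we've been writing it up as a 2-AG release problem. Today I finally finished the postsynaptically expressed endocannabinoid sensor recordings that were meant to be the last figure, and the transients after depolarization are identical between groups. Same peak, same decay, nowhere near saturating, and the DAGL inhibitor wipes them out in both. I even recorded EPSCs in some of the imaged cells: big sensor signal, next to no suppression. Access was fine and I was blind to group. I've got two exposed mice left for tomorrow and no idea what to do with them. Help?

Use both mice to test 2-AG itself on the EPSC. My bet is weakened CB1 signaling, which WIN can miss, probably because such an efficacious agonist needs only a fraction of the receptors. That doesn't hold everywhere, so check it in your slices. Your sensor argues against a release problem, though it reports 2-AG at the postsynaptic membrane, not at the terminal.

In each slice, confirm the DSE deficit, then puff fresh 2-AG near the stimulated synapses (try 10 to 50 µM for 2 seconds). Set a submaximal dose in an air control first, and include a vehicle puff. Follow with bath 2-AG at about 10 µM. If you have THC, a partial agonist that exposes losses sooner, try 1 µM on separate slices from both groups, stimulating at 0.1 Hz. Meanwhile, incubate half the slices in 1 µM JZL184 for at least 40 minutes and run them last, since it lingers.

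- Weak puff responses with normal bath responses suggest slow or inefficient CB1 coupling.
- Weak responses to both suggest excess presynaptic MAGL activity if JZL184 closes the gap with equally treated controls, or reduced CB1 function if it doesn't, especially if THC is weak too. Longer DSE alone isn't rescue.
- Normal responses throughout suggest endogenous 2-AG isn't reaching CB1, making an axonal sensor the next experiment.

If puffing isn't already working, just do bath agonists and DSE with and without JZL184. Freeze spare tissue for MAGL activity, and fix some for CB1 staining.

Two mice will only give you a lead, but the sensor figure stands. Reframe the paper as DSE failing despite preserved 2-AG mobilization, and don't call CB1 intact on WIN alone.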